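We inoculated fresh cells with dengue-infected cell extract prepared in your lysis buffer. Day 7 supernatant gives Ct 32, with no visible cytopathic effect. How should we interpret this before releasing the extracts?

Don't release them yet. Ct 32 most likely reflects leftover input RNA, but one reading can't exclude replication, and dengue often grows without cytopathic effect.

1. Compare with day 0 supernatant, if saved. A flat or rising Ct suggests carryover, while a drop of about three cycles suggests growth.
2. Passage the day 7 supernatant twice on fresh cells, seven days each, sampling after washing and at the end. Stain for E or NS3 antigen too.
3. Include mock extract spiked with a little live virus after buffer removal or dilution, since residual buffer can mask infection.

Release under your approved procedure if RNA fades, staining is negative and the spike grows. If RNA increases or foci appear, revise the inactivation and revalidate. If the spike fails, improve the cleanup and repeat.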